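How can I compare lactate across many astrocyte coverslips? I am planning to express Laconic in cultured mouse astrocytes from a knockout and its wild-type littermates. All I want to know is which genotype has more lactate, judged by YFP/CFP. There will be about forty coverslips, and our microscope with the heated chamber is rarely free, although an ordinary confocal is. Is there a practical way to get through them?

Try brief cold fixation. It is tempting to assume that Laconic is useful only in living cells, but it still reports genotype differences in fixed mushroom bodies of adult male flies. That has not been established for astrocytes, so start with a short bath test.

Put fresh Laconic coverslips in PBS with 0 or 40 mM L-lactate for 20 minutes. Fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, mount, and image the same day. Excite at 458 nm and simultaneously collect 480–500 nm for CFP, 525–545 nm for YFP and 595–615 nm for autofluorescence. Remove background and autofluorescence by linear unmixing, then average YFP/CFP over the cells.

Lactate reduces the sensor's FRET, so the 40 mM coverslips should have the lower ratio. If they do not, book the heated chamber and image live. If they do, fix both genotypes identically, run all forty on the ordinary confocal, and report the genotype with the lower ratio as having relatively more lactate in fixed cells.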